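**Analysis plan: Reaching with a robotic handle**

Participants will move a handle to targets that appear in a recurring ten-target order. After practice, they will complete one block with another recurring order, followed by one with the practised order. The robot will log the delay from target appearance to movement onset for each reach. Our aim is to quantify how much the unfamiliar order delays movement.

We will measure initial cost separately, subtracting median correct onset delay in late practice from that in the first two unfamiliar repetitions. Early-to-late improvement in the unfamiliar and return blocks, each corrected for the same change in the last practice block, will measure adaptation and recovery. Whole-block scoring would probably understate disruption, because participants begin adjusting within two or three repetitions, and readjusting afterwards inflates the baseline. This timescale has not been validated for reaching, so we will plot every repetition's median to check it.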